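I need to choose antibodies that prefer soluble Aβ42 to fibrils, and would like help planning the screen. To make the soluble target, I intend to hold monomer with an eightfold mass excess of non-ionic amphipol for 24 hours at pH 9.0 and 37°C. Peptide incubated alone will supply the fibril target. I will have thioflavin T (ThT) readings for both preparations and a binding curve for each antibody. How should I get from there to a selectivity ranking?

Normally you would accept the dim preparation as soluble and compare affinities, but this mixture gives little ThT fluorescence while containing abundant fibrils. Both of your targets could be fibrillar, which would spoil the ranking. Whether the polymer blocks the dye or reduces fibril mass is unsettled.

Before screening, dilute each preparation to 15 μM, apply it to a glow-discharged carbon grid, stain with 0.75% uranyl formate, and examine several fields by electron microscopy. If the amphipol preparation contains fibrils, replace it, and rank antibodies only against a soluble target that passes this inspection.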